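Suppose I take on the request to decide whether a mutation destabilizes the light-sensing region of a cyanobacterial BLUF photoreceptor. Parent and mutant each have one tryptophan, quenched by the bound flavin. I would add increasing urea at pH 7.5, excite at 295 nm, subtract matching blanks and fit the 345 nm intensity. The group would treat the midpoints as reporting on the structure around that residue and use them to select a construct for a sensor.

The selection depends on my curves belonging to that residue. In the related BLUF domain of AppA, replacing all the tryptophans still leaves substantial 345 nm fluorescence on excitation at 295 nm. That isn't established for our photoreceptor, but a comparable signal that changed with urea would distort my midpoints, and my blanks would miss it.

I will make tryptophan-free versions of both constructs and compare them with the originals at equal concentration, pH and settings, across the urea range. If they add next to nothing, I can fit normally.

If they emit, I will purify again, applying any successful cleanup to every sample. For stubborn emission, I will see whether it and the 295 nm absorbance increase reversibly from about pH 6 to 9 in folded protein. That would hint at ionized tyrosine and justify trying a lower pH that the photoreceptor tolerates.

My fallback is 7-azatryptophan at the site, excited at 310 nm and observed at 380 nm, with an activity assay and unlabelled controls. The variants come first, and the ranking waits for them.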